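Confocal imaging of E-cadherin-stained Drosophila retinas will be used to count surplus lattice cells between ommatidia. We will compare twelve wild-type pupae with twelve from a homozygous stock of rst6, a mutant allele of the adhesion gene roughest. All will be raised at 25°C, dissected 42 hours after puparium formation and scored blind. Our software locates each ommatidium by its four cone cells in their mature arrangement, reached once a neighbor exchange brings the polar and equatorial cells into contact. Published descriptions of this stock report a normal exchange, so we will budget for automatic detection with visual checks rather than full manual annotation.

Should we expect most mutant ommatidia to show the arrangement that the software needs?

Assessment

The software needs E-cadherin outlines showing four cone cells, with the polar and equatorial pair touching in the middle. Could a roughest mutation remove that landmark while producing the surplus cells being counted? It is an adhesion gene, so I should consider where it acts. Roughest is concentrated in lattice cells at their borders with primary pigment cells, where it binds Hibris. Disrupting that interaction impairs lattice sorting and the death of excess cells. Contacts within the cone quartet depend heavily on N-cadherin and the cone cells' own junctional remodelling. A disordered lattice therefore need not mean a disordered quartet, and the normal exchange is given for this very stock, so I am not extrapolating from another allele.

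Might 42 hours be too early? At 25°C, the exchange is ordinarily finished well before then, as is most lattice cell death. A developmental lag of a few hours in the mutant would still leave most quartets mature, and the surplus cells should be countable.

Would the stain show the relevant contact? E-cadherin is fainter between cone cells than around the outside of the quartet, but the cluster and its arrangement are normally recognisable in apical confocal sections. That limitation applies to both genotypes, and extra lattice cells lie beyond the primary pigment cells, where they should not obscure the centre.

Could occasional missed ommatidia bias the count? If the most disordered ones were skipped, the mutant surplus would be slightly understated. However, a missed ommatidium leaves a conspicuous gap in a repeating array, which the planned visual checks should catch. A few such corrections would hardly affect either the workload or a blind comparison of twelve pupae per group.

Yes, I am fairly confident that most mutant ommatidia will show the mature four-cone arrangement, surrounded by an untidy lattice with extra cells. Go ahead with automatic detection and visual checks as budgeted.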